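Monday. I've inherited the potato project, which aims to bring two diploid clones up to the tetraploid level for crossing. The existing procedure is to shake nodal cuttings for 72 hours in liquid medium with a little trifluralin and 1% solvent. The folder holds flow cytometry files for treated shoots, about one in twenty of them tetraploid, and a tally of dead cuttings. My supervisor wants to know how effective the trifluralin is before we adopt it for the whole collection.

Polyploid counts after treatment include any doubling that would have happened without the drug. Nodes shaken in liquid with solvent can give tetraploids and mixoploids, even through axillary buds of diploid stock. The evidence is thin and I don't know the rate in potato, but a background of a few percent could account for everything in this folder.

So what I need most is a concurrent drug-free control for each clone, screened for ploidy. It gets the same solvent, shaker, 72 hours and subcultures. I'll also test untreated stock shoots in case they are already mixoploid.

The controls must be as large as the treatments. Zero polyploids among n shoots gives a 95% upper limit of roughly 3/n, so excluding a 5% background takes about 60 screened shoots. I'll start extra cuttings to cover deaths.

Every group goes through identical flow cytometry, one shoot per surviving cutting, with tetraploids, mixoploids and octoploids tallied separately. I'll calculate tetraploid yield per starting cutting and per survivor. Trifluralin's effect is treated yield minus control yield, with a confidence interval, and Fisher's exact test will suit these small counts. Mortality gets the same comparison, because shaken cuttings can die in large, erratic numbers without any drug.

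I'll include several concentrations. A rising yield would support a drug effect, while a plateau well above the control could just mean saturation.

It's also worth piloting ten weeks on solid medium with 5 µM trifluralin, which avoids shaking and needs only about 0.04% solvent. Those settings are only a starting point for potato, so the pilot gets its own control. I'll recommend whichever procedure most exceeds its control.

For today, I can tell my supervisor that tetraploids were recovered and that stable ones are usable for crossing. These files cannot say whether trifluralin worked or failed.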